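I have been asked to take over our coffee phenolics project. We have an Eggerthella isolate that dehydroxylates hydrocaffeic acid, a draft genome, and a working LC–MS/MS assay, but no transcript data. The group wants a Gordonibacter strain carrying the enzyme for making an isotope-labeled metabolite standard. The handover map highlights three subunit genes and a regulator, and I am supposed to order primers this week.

My first thought is to amplify the highlighted genes and perhaps add a chaperone. But that would fail for the related dopamine enzyme, which needs five accessory genes. I would never have picked its helicase-domain or hypothetical gene, and I would have insisted on its dispensable membrane anchor. I should not trust my eye here either.

Ideally I would take every neighbor induced by hydrocaffeic acid. Lacking those data, I will align related clusters to find the boundaries and clone everything between them under native regulation. If this enzyme sits in a tandem array, I will also collect any shared helpers at its end. I will not borrow helpers from another locus, since they may not serve this enzyme.

Gordonibacter has dehydroxylases of its own. That does not guarantee support for mine, and it means I need an empty-vector control. Success will mean product above that background by LC–MS/MS.

I cannot assume the dopamine gene requirements apply exactly. If size becomes a nuisance, I will remove genes individually from the active plasmid, then test the removals together.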